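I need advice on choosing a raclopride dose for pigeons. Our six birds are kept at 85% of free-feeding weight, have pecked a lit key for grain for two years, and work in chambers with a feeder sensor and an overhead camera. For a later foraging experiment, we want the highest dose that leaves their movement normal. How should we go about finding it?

The handiest measures in your setup come from a long-established habit, yet the dose must spare freely chosen movement. Those two kinds of behaviour need not have the same threshold. Weak dopamine blockade can leave a prompted, familiar response intact while reducing spontaneous activity, probably because extensive training protects the response.

For your birds, both the peck and the move to the feeder could be protected, while pacing and turning might not be. Titrating against response speed could then give too high a dose, and reduced walking would later pass for a change in foraging strategy. The evidence comes from mice and is thin, so the ordering needs establishing in pigeons.

Build separate dose-response curves for task performance and spontaneous movement, because normal pecking cannot certify normal locomotion. Counterbalance several doses with vehicle, using the injection delay planned for foraging. From the video, score steps or distance per minute, keeping the area by the key separate from the back of the chamber. If activity is the more sensitive measure, its curve should drop first. Take the highest dose at which both curves remain close to vehicle.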